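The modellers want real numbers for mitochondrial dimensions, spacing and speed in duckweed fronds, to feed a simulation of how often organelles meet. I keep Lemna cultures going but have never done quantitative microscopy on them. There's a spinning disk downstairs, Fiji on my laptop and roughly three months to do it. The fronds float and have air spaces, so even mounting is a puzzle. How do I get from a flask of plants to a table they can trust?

I'd stain live fronds and record stacks for size and spacing, and movies for speed. First agree with the modellers on the cell type and what distance counts as a meeting. Allow a month for piloting, one for imaging and one for analysis.

Try 200 to 500 nM MitoTracker Orange for 30 minutes, using gentle syringe vacuum to flood the air spaces. Rinse, then hold the frond against a glass-bottomed dish under a thin agarose pad. Image the cells nearest the glass within 15 minutes, checking that streaming continues. If staining fails, nick the frond and image away from the wound, or try TMRM.

The related MitoTracker Red can inflate lengths in Arabidopsis. Whether your dye does in Lemna is uncertain, so pilot lower doses and, if you can transiently express mitochondrial GFP, compare GFP lengths in stained and mock-stained fronds.

Use a 60x water objective, roughly 100 nm pixels and a filter that excludes chlorophyll. Take stacks at 0.3 µm steps and one-minute movies at five frames per second. Aim for five cells in each of ten fronds, from each of three independent cultures, with matched light history.

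In Fiji, check the calibration, segment for dimensions and nearest-neighbour distances, and use TrackMate for speeds, verifying a subset by hand. Widths approach the resolution limit, so flag them as approximate.

Give the modellers raw distributions, variation between fronds, temperature and the fraction stationary. Flag dye-only lengths as possible overestimates, however reproducible, and have them try shorter ones too. Include density per cytoplasmic volume or cortical area, because counting the vacuole as available space would badly underestimate encounters.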